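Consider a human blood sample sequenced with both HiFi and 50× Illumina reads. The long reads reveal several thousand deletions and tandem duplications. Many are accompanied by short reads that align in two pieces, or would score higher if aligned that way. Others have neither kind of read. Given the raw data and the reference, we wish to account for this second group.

A supporting read arises when a breakpoint-crossing window differs usefully from the reference and is also sequenced well. Roughly, then, support equals the informative fraction of windows times the number of correct junction reads. A product near zero cannot reveal which factor vanished, so each needs measuring.

Both factors depend on the true allele, and consensus errors inflate the first while depressing the second. Therefore assemble isolated variants from allele-separated long reads with 2 kb flanks, accepting only single events of the expected size, closely matched by at least three spanning reads with no remaining variants.

The first factor, expected support, follows from aligning all read-length breakpoint windows:

ES = windows scoring better against the reference edited with only the variant than against the original / all windows.

The second is the count of real reads crossing the assembled breakpoint perfectly. Ordinary depth overstates it by including noisy reads and other repeat copies.

Thus ES below 0.3 implicates the junction, whereas ES of 0.5 or more with fewer than five perfect reads, well below supported variants, implicates sequencing. Both factors can fail together. Tabulate each variant type separately, expecting poor sequencing to dominate among duplications.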